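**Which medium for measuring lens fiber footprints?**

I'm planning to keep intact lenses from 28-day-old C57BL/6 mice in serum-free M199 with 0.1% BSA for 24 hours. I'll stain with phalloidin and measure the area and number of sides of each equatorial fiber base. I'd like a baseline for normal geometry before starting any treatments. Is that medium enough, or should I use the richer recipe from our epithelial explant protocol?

**Best answer:** You could easily report a culture artifact as normal geometry. After a day in your plain medium, equatorial fibers lose their hexagonal bases and sprout extra protrusions. Explant levels of FGF2, around 100 ng/mL, risk distortion too, since just 5–25 ng/mL packs the tips more tightly.

Add 1 ng/mL FGF2, which keeps the youngest fibers near normal, although it also suppresses normal protrusions in slightly older ones. Stain freshly fixed lenses alongside, compare zone by zone, and take your baseline from the youngest fibers, still anchored at the fulcrum.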